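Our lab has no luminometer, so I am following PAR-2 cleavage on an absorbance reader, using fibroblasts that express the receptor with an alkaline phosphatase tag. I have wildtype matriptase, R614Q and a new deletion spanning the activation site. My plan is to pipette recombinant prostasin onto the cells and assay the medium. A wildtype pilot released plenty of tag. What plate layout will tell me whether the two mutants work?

Build the layout around cotransfected, full-length prostasin with its membrane anchor. Soluble enzyme can leave uncleavable matriptase silent even though it works with an anchored partner, and changing the detector does not remove that risk. Your pilot offers no reassurance, especially as wildtype can release this tag without prostasin.

Give each variant, catalytically dead S805A and a no-matriptase control three conditions: active prostasin plasmid, S238A prostasin plasmid and empty vector. Include equal HAI-1 and tagged receptor DNA everywhere. Two days after transfection, rinse the cells and let tag accumulate in fresh medium for four hours. Recover what remains using 10 nM trypsin for 20 minutes. Divide medium activity by trypsin-recovered activity, then scale to empty vector.

R614Q should raise release above the prostasin-only wells when its partner is active. Score the deletion only once that works.

The failure of soluble prostasin is known only for R614Q in HEK293 reporter cells, so add parallel soluble-protein wells if you want to check it in fibroblasts.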